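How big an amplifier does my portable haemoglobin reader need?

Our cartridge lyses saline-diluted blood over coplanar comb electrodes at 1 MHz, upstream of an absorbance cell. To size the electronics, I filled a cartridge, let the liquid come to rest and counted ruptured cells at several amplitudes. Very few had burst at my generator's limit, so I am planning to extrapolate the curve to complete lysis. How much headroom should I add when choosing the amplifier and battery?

Remeasure before buying, because that extrapolation could badly oversize both. In still saline, negative dielectrophoresis shelters cells over the electrode centres, where the field is weak. Moving cells must cross the strong-field edges.

Pump continuously at your reader's intended speed, start at maximum amplitude and wait several transit times. Look for cells entering but none exiting or accumulating. Reduce by about 1 V per run until survivors appear, keeping the outlet well below 50 °C. Repeat across your speed range, and size the electronics from the lowest fully lysing voltage at your fastest flow.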